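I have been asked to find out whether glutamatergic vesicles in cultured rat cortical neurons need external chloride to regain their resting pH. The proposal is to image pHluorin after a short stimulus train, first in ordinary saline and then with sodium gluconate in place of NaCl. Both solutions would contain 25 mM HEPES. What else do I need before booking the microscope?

Equal HEPES won't protect me. In mouse hippocampal cultures, this gluconate recipe leaves vesicles partly acidified, yet they finish, slowly, with less HEPES or with methanesulfonate. Low chloride alone therefore doesn't cause the stall. Gluconate's own buffering, its permeability and an action on the glutamate transporter are all candidates for the difference, with no front-runner.

I should expect the same in rat cortex and check. I'll add gluconate in 5 mM HEPES and methanesulfonate in 25 mM, each with a chloride control at its own HEPES concentration, and credit chloride only with defects common to both.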